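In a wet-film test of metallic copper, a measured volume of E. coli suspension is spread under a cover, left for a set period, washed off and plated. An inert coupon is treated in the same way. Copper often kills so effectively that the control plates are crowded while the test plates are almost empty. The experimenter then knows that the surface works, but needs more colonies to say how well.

Let density determine the number of survivors, and let contact time determine the log reduction, R = log10(control count / copper count).

Balancing the cells' binding capacity against copper release suggests that a heavy inoculum should largely escape. This reasoning can underestimate killing by two logs or more, possibly because the metal replenishes ions and kills on contact. Begin instead by assuming constant R between 10^5 and 10^9 cfu/mL, so that survivors = density × film volume × 10^(−R). Thus 0.4 mL at 10^7 cfu/mL leaves 4,000 cells after a three-log kill.

Settle the pre-culture method before anything else, because liquid-grown cells withstand copper better than agar-grown cells. Always suspend them in 1/500 nutrient broth, and confirm that recovery halts killing.

The assumption rests on sparse evidence, and not all laboratories agree. Test low, middle and high densities together with at least three independent cultures, regress R on log10 density, and inspect the slope's confidence interval. Report a raised inoculum as a modification, and do not extrapolate to other organisms, dry assays, salts or limited-supply coatings.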